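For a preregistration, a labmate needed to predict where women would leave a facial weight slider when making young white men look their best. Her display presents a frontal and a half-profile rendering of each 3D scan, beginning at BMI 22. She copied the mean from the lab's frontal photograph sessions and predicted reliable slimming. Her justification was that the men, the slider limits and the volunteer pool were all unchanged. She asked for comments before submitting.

Revise the prediction upward by about 1.4 BMI units, and drop the expectation of slimming. Keeping the volunteers and the men constant offers little protection, because preferred weight depends heavily on how the faces are presented. Faces that get slimmed in frontal photographs tend to stay near 22 in two-view 3D. A mean from other women using your display would be a better guide. The correction has a thin evidence base, so also register a check in which each woman adjusts both formats in randomized blocks, and average the paired differences.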